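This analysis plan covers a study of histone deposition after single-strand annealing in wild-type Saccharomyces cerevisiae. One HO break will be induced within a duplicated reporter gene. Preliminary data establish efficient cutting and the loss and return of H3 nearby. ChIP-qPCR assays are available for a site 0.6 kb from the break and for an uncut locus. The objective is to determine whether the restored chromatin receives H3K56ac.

The primary comparison will be between paired cultures with and without 25 mM nicotinamide, supplied before reassembly and throughout collection. Untreated cells alone cannot meet the objective, because sirtuins appear to remove the mark too quickly for it to build up, even during checkpoint signaling.

The outcome will be R = (H3K56ac IP/input)/(H3 IP/input), obtained from a single chromatin preparation per sample and scaled to the preinduction value. Loci will be displayed separately to expose global changes in acetylation. Cutting, repair and Rad53 phosphorylation will be monitored in both arms.

The analysis window will comprise closely spaced samples around the emergence of repair product. A final endpoint is unsuitable because enrichment wanes despite sirtuin inhibition.

A transient increase specific to the break in the treated arm will be taken to support deposition followed by deacetylation. Assembly will be scored from total H3. A flat treated curve will prompt a bulk H3K56ac immunoblot and an rtt109 deletion control.

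Prior support is limited and indirect, so no peak size, removal rate or particular sirtuin will be assumed.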